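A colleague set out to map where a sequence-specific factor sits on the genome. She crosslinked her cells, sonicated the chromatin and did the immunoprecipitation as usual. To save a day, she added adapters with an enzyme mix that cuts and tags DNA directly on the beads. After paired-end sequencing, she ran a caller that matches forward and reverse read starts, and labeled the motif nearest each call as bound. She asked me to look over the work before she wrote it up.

Reads like hers begin wherever Tn5 inserted, so they no longer mark the sonication breaks that bracket the protein. Her caller assumes that forward 5′ ends lie left of a site and reverse ends lie right. On-bead tagmentation puts many on the wrong side and can favor long fragments, so it tends to locate sites less precisely than ordinary ligation does.

My main recommendation was to repeat the ChIP with short fragments, elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters. With those libraries, she can estimate each site as (forward mode + reverse mode)/2.

Meanwhile, she should plot each strand around strong, isolated motifs in both 200 bp and 2 kb windows, because the narrow view hides broad shoulders. If the strands overlap, she should drop the pairing and use fragment-coverage summits. There is no general figure for the added error, so she must measure it from summit-to-motif distances and replicate agreement. Candidate motifs closer together than that tolerance should be reported as unresolved. Her list of enriched regions remains useful.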